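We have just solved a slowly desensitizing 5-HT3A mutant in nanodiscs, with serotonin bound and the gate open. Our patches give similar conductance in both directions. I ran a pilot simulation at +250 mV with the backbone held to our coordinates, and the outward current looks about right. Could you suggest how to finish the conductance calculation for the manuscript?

Your outward match leaves inward flow untested. Cations can arrive mainly through clefts between extracellular subunits, and if your coordinates hold those too narrow, inward current may be severalfold low.

Spend most of your effort on relaxation. After 5 ns restrained, taper the restraints over 20 ns and equilibrate for 25 ns. Then run four independent microseconds at zero voltage, retaining only 0.25 kcal/mol/Å² distance restraints on serotonin.

When domain RMSDs, hydration, and pore and entrance widths stop drifting, nominate at least two snapshots with water-filled pores and typical clefts. Do this before measuring their currents, and exclude any that have collapsed.

Anchor each backbone to its snapshot at 5 kcal/mol/Å², and carry your original coordinates along for comparison. Collect three or more 150 ns trajectories at each of 0, ±100 and ±250 mV. Convert net charge per time into separate inward and outward slopes, and report both, with their ratio, beside your patch values.

The approach has not been widely tested. Some rectification may remain, and your outward value may rise above experiment.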